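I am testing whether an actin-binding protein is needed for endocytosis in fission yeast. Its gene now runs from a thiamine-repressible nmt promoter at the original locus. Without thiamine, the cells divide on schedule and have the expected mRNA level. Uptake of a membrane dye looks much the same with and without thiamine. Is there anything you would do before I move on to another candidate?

Flat results like yours arise when repression leaves uptake intact, but also when the promoter swap has already damaged it. Normal division and mRNA cannot distinguish these cases.

Integrate a native-promoter copy into your strain. Measure uptake in this add-back, wild type and your strain side by side, with and without thiamine, and divide each value by wild type in the same medium. If your untreated cells already fall short and the add-back restores uptake, the gene contributes to endocytosis, however little thiamine changes it.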